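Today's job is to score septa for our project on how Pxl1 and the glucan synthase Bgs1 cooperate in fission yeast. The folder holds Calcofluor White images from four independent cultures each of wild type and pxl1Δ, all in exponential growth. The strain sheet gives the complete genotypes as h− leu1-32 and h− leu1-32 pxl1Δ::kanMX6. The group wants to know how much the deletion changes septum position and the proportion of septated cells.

The usual approach is to subtract wild type from mutant, and its weakness is that a tag shared by both strains need not cancel. GFP-Bgs1 is the case I remember. It partly relieves the sliding and septation defects of pxl1Δ, whereas wild-type septa are centered already, so the gap narrows and Pxl1 looks less important than it is.

That requires the fusion to be in the cells. These genotypes contain no fusion at all, and the fluorescence comes from a wall stain. Bgs1 is a subject of the project, but its gene is untouched. The ordinary comparison is therefore the right one.

For each singly septated cell, I will measure the length L and the distance d from the septum to the nearer tip, then calculate percent offset as 100 × (L/2 − d)/L. I will plot the distribution and give the fraction above 10%. I will also count singly septated and multiseptated cells separately. The differences from wild type can go into the report as measured, with confidence intervals across the four cultures.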